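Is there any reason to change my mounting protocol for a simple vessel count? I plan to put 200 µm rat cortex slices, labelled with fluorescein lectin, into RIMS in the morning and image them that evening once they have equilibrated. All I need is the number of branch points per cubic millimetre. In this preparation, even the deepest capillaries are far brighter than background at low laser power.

Your protocol suits the job. The medium becomes a concern when a structure is close to the detection limit. RIMS contains iohexol, which dims fluorescein and other xanthene dyes, so weakly labelled vessels can slip into the background and take their junctions out of the count. Someone in that position, particularly with slices waiting days for the microscope, should compare RIMS with a lower-iohexol medium such as OPTIClear on spare tissue.

You say, however, that your deepest capillaries are far above background in this very preparation. That brightness already includes whatever the iohexol takes away. You are also counting junctions, and a clearly visible junction counts once however bright it is. Extra fluorescence would give you the same number, and imaging that evening leaves no long wait to consider.

Mount in RIMS as intended, collect the stacks without saturating the detector, and segment the vessels in your normal way. Then count the branch points and divide by the imaged volume.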